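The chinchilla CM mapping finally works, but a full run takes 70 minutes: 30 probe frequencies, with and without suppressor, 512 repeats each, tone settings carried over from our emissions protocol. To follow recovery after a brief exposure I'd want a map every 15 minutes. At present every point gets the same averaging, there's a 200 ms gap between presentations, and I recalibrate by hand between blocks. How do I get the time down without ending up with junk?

Cut the gap and try a higher suppressor frequency, then cut the averaging. Check your actual timing too: 30,720 presentations with 200 ms gaps would take 102 minutes in silence alone, so perhaps the gap falls between pairs.

1. Use a 10 ms gap and roughly 30 ms tones with 3 ms ramps. That gives about 20 minutes at 512 repeats.

2. Check the suppressor spacing. Emissions settings often put it beside the probe, isolating hair cells whose currents largely cancel. At 2.1 times the probe frequency, it acts where they add. That can gain about 10 dB, worth a tenfold cut in averaging, but check across your range. The residual reflects the suppressor's place, so keep your suppressor frequencies, lower the probes, and plot against suppressor frequency. A 20 ms analysis window needs both tones on multiples of 50 Hz, preferably at least 100 Hz apart.

3. Average to a target noise floor, using 128 to 512 repeats (fewer if the larger residual allows) and interleaving the conditions. A mean of 256 takes about 10 minutes. Aim for 15 to 20 dB below the baseline residual, so a drop stays measurable.

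4. Automate calibration with an in-ear chirp before each map.

5. Scramble and timestamp the frequencies, so recovery doesn't masquerade as a frequency effect.

Validate by running fast, slow, then fast with the same tone pairs in one unexposed ear, looking for agreement within about 2 dB. If the fast maps run low or drift, suspect suppressor carryover and lengthen the gap. If time is still short, use 15 suppressor frequencies concentrated from the exposure frequency to an octave above, including a couple of distant controls.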